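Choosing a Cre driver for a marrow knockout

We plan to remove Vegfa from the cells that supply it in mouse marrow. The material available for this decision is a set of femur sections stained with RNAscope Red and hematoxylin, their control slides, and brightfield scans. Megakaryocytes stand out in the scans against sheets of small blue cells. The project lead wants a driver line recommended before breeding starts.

Establish which cells express the gene before ordering mice.

1. Treat the scans as a map of strong expressers. Crowded, dark nuclei can conceal weaker signal, so a megakaryocyte driver might leave other sources intact.
2. Rephotograph the existing slides in both brightfield and TRITC/Cy3 fluorescence. This matters most, because the red product fluoresces and can reveal dots lost against hematoxylin.
3. Set cutoffs on the negative-probe slide at the same exposure, letting fewer than 1% of cells pass. Exclude signal that also appears in green, since bone and erythrocytes autofluoresce.
4. Count fluorescent dots within brightfield outlines. Set a population aside only if it falls below cutoff and the positive control shows intact RNA.
5. Identify additional positive populations with markers, because morphology cannot name most lineages.
6. Choose the driver using both prevalence and signal strength, since many dim cells may contribute substantially. Widespread expression argues for a broader driver or several lines.

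Support for masking is qualitative and limited to one transcript, so compare both scores for Vegfa before committing.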